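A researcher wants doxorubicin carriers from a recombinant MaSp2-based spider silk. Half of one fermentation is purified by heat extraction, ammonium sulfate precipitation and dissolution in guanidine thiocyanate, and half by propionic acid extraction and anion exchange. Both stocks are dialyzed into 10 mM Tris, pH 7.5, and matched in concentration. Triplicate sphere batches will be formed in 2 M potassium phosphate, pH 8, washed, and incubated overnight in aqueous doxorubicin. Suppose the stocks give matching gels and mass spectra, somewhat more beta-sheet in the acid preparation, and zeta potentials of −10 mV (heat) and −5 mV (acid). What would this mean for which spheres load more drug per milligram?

The starting point is how doxorubicin binds. Its amino sugar is mostly protonated near neutral pH, and its aromatic rings associate with hydrophobic protein segments and with each other. Charge attraction alone would therefore favor the heat preparation, at −10 mV against −5 mV. That inference requires the difference between the soluble stocks to survive in washed spheres, which have not been measured.

The next step is to ask where the difference comes from. Matching gels and mass spectra argue against truncation or substantial modification, and the shared buffer excludes a pH effect. That leaves conformation, aggregation and bound material. Residual thiocyanate could make the heat stock more negative, although dialysis and washing should remove most of it. Nucleic acid or endotoxin could persist, since only the acid route includes anion exchange, and trapped DNA would bind doxorubicin strongly. Nothing stated establishes such contamination, however.

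Sphere formation then changes the conditions drastically. In 2 M phosphate, charges are heavily screened while the chains condense, refold and bury previously exposed groups. A 5 mV gap, already small for a measurement on soluble protein, could vanish or reverse. The extra beta-sheet does not settle matters for the acid preparation either, because phosphate induces beta-sheet in both. Existing structure may nevertheless seed assembly and alter particle size and packing. During an overnight incubation, drug can diffuse inward, so accessible interior sites may count for more per milligram than surface potential.

The answer is that these results do not establish which spheres load more. They indicate that purification has left the same protein in different physical states, so loading may well differ, with a real risk that choosing the heat route on charge gets the order backward. That conclusion is fairly secure. The planned triplicate comparison should decide, with zeta potential measured on the washed spheres and bound drug divided by recovered dry sphere mass, since equally concentrated stocks need not give equal yields.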